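Dear colleague,

An αSMA reporter is supposed to separate activated heart fibroblasts from resting ones. Early after injury, though, most cells with this activation protein haven't yet become fluorescent, probably through reporter lag. The "resting" tube fills with activated cells.

Tracing cortical neurons has a related trap. Small injections aimed at downward-projecting cells miss the earliest-born ones, and calling every untraced cell forebrain-projecting misclassifies them. Both methods give an identity to whatever the label failed to reach.

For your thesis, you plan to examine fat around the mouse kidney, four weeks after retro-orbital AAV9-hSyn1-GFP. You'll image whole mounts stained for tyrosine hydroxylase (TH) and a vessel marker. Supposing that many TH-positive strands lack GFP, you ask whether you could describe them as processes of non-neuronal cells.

That would be classification by exclusion again, which puts every escaper in the wrong category. GFP is your reporter or tracer, and "non-neuronal" is your resting tube. You could undercount nerves and invent a cell population.

In inguinal fat, systemic AAV9-hSyn1 can miss TH-positive and CGRP-positive axons although most nerves contain synapsin, and anti-GFP doesn't restore the signal. The cause is unknown and reports conflict, so test it in your depot.

Stain for an independent axonal marker, such as βIII-tubulin, and follow the strands back towards nerve bundles. Then pilot AAV9-EF1α at 1e12 vector genomes. In inguinal fat it labels both classes with less non-neuronal background than CAG. Let counterstaining establish identity.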